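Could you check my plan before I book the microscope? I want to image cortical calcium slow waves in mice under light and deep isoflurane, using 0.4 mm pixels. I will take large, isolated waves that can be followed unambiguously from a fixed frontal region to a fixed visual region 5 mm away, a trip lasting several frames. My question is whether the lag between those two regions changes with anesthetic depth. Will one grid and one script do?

Go ahead with one grid and one script. Pixel spacing becomes a concern when you estimate local speed from arrival-time gradients, where coarser sampling can reverse the order of two conditions. You are timing clearly identified waves between fixed, distant regions, so no local gradient enters your result.

Keep the regions and the arrival criterion identical at both depths. Subtract the frontal arrival time from the visual one for each wave, summarize by mouse and depth, and report any difference as a change in frontal-to-visual delay.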